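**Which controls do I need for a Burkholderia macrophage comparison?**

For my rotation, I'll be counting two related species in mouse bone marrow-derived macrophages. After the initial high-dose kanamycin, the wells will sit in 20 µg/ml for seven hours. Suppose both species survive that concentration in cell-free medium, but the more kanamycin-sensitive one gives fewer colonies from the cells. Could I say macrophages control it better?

No, because your setup can produce that pattern by itself. In those macrophages, lingering kanamycin at 20 µg/ml cuts the counts of both species and hits the sensitive one harder, even though they multiply about equally without it. Your cell-free control won't catch this, as the same dose barely kills there.

Keep the high-dose step short (one to two hours), wash really well, and use antibiotic-free medium for the remaining seven. Plate the supernatants too, so you can spot regrowth outside the cells. Run it that way before giving the macrophages any credit.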